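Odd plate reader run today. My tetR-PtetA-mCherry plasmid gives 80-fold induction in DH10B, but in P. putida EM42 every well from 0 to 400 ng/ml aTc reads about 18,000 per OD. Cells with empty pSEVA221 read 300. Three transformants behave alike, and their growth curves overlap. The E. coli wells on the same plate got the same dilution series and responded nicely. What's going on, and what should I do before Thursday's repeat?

Most likely PtetA is already fully on in EM42 before you add aTc. A TetR/PtetA cassette that is well regulated in E. coli can be effectively constitutive in P. putida, even on low-copy pSEVA221. This varies between designs and labs, and some cassettes with the same name do induce, so confirm it for yours. Your controls argue against bad aTc or autofluorescence, and three matching transformants make independent mutations unlikely.

Before Thursday, I'd do these checks in order:

- Rule out detector saturation, since clipped readings divided by similar ODs would also look flat. Inspect the raw counts, then read uninduced and induced cells at lower gain or diluted tenfold. If a difference appears, you have a leaky but responsive system and need a lower fixed gain.
- Streak the transformants without aTc. Pink or strongly fluorescent colonies confirm expression without inducer, independently of the reader.
- Check the plasmid. If the DNA used for EM42 came from a different prep or clone than your working DH10B strain, all three could share a broken tetR or operator. Sequence it, or move plasmid from EM42 back into DH10B. Normal induction there points to a host effect.

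If it is the host, the mechanism is uncertain, but too little TetR is a reasonable guess. Try putting tetR behind a constitutive promoter characterised in P. putida, such as Pem7 or a medium-strength member of the BG series, with a good ribosome binding site. Build two or three strengths if you can, because excess TetR can reduce sensitivity to aTc. Supplying tetR on a compatible plasmid would also test the idea, and a drop in uninduced signal would support it.

I wouldn't repeat the full titration unchanged, and more aTc won't help a promoter that is already on. If the rebuild isn't ready, use Thursday for 0 and 400 ng/ml at two gains, with both hosts, the empty vector and the retransformed DH10B. Start from fresh colonies and follow a time course, since stable mCherry carries over from overnight cultures. Subtract the empty-vector signal, then divide induced by uninduced. If that ratio stays near one, treat the cassette as constitutive.

If extra TetR doesn't restore control, RhaRS/PrhaB or XylS/Pm is a well-established replacement in EM42.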